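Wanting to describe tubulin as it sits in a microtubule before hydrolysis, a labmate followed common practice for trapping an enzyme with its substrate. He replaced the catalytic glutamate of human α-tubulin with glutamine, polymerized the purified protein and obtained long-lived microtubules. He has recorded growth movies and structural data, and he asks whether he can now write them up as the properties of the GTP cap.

He should hold off, because a polymer can magnify even a conservative change. A lattice built entirely from αE254Q forms too easily, lengthens too quickly and curves, and its expansion over GDP microtubules is only half the best available estimate.

The better model is mostly αE254N, about 80%, with Q supplying the remaining 20%. He should vary that share at constant tubulin concentration, keep the composition that reproduces wild-type growth speed, and accept it only if nucleation, rigidity and protofilament number also look normal. His measurements should then be repeated on that mimic.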